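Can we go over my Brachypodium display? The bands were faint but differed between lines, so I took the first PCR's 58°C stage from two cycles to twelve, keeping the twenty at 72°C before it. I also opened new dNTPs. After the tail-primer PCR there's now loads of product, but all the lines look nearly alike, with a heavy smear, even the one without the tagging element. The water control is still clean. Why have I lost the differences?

The extra 58°C cycles are the likely cause. In this design, the 72°C cycles favour the element primer and build up real flanks, while the brief cooler stage lets the tailed walking primer bind. Keeping that stage short favours true junctions, probably because they need only one inefficient walker priming event, while background needs two. With twelve cool cycles, the walker can copy sites throughout the genome and prime again on its own products. These carry the tail at both ends, so they amplify in the second PCR and swamp the insertion bands. That explains why even the element-free line gives product while the water stays clean. New dNTPs are unlikely to do that.

Your faint bands were probably real junctions. Go back to two cycles (one to three is usual, five at most), starting from genomic DNA, then try these separately to strengthen the bands:

- Add three to five cycles to the second PCR, stopping before the element-free line develops a pattern.
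- Increase the 72°C stage to 25 or 30 cycles to enrich the real flanks.
- If background persists, dilute the first product about 1:50 and use a nested element primer in the second PCR.

For a quick check, run two distinguishable lines and the element-free line at both two and twelve cycles, all with the new dNTPs. Also reamplify first-round reactions containing each primer alone, which should give at most a faint smear at two cycles. If the differences return at two, you have your answer. If not, try proven dNTPs and fresh primer dilutions. Clone and sequence a couple of line-specific bands to confirm the junctions before scoring the whole set.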